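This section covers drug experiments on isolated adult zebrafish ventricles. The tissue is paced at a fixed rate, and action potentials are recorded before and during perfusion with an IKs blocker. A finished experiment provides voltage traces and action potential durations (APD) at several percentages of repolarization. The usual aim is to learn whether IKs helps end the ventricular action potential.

Prolongation alone cannot identify the current. JNJ303 barely blocks zebrafish Kv7.1/KCNE1 yet lengthens APD80, probably through another target.

1. Average about ten beats at baseline and at 10, 20 and 30 minutes. Include time-matched controls, because drift can rival small effects.
2. Calculate APD80 − APD25 in milliseconds for each heart. This is the key waveform check, because IKs block should lengthen late repolarization.
3. Calculate APD25/APD80, which should fall as the waveform becomes more triangular.
4. Apply 10 µM E4031 for 30 minutes, confirm a stable baseline, and add the blocker with E4031 still present. Shape cannot separate IKs from IKr, but an IKs effect should grow once IKr is blocked.
5. Confirm block in voltage-clamped oocytes expressing zebrafish Kv7.1 with and without zebrafish KCNE1, since native channels may largely lack that subunit.

Credit IKs when waveform, E4031 and oocyte results agree. An early delay with unchanged late repolarization suggests another target. These patterns rest on few hearts, so use your control scatter to judge whether you could miss a small effect.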